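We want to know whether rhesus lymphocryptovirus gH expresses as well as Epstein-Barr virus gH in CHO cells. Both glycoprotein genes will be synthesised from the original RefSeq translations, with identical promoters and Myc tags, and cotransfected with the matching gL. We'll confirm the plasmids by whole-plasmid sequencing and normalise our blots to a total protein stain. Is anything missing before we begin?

All your checks begin after the design has been chosen. They can show that you built what you intended, but an error already in the source passes every one, especially if it leaves a full-length protein. Its effects then get credited to biology.

Here, flawless plasmids would give a much weaker rhesus band, and you would conclude that this species' gH is naturally hard to express. In fact, the RefSeq version has an in-frame discrepancy near residue 614, probably an assembly error, which eliminates a cysteine and severely lowers expression. However alike the proteins and vectors, you can't expect equal yields without testing the reference against an independent genome.

Get the long-read sequence from the same strain, align both translations with several homologues, and inspect every mismatch. Use the resequenced gH for your species comparison, with the RefSeq version alongside to measure the penalty. Keep gL in each transfection and quantify unsaturated bands from a dilution series, because the two species may still differ after correction.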